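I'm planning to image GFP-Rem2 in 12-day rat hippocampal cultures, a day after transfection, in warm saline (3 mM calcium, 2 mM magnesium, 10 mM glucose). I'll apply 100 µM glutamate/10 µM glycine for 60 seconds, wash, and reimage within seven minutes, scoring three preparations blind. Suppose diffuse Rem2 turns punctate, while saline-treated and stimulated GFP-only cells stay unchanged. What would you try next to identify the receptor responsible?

Let's first ask what separates our stimulated cells from the controls. Saline accounts for handling and imaging, while stimulated GFP-only cells experience the same glutamate exposure without the Rem2 fusion. Could the puncta simply mark dying neurons? Glutamate can certainly be excitotoxic, but we would need widespread membrane failure within seven minutes of a one-minute pulse, whereas death after brief exposure generally takes hours. Leaky cells would also lose soluble GFP, and beaded dendrites would show up in that control. Since it stays unchanged, gross injury is an unlikely explanation.

Now we can think about receptors. Glutamate with glycine makes NMDA receptors the leading candidate. Our 2 mM magnesium blocks them at rest, but glutamate also opens AMPA receptors, depolarising the cell and relieving that block. This matters when we compare antagonists, because an AMPA blocker could reduce clustering indirectly by leaving the magnesium block in place. Likewise, NMDA alone could give a weak response in this saline even if its receptor is responsible.

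So next we would repeat the same stimulation with an NMDA receptor antagonist, say 100 µM D-AP5, applied for several minutes beforehand and throughout the pulse, beside vehicle-treated sister coverslips. Because AP5 competes with a large glutamate dose, we would confirm the result, especially any partial block, with 10 to 20 µM MK-801. The likeliest outcome is that Rem2 stays diffuse. In parallel, we can test 10 µM NBQX, then ask whether 50 to 100 µM NMDA plus glycine produces puncta in magnesium-free saline containing NBQX, with a matched magnesium-free control lacking agonist. Block by the NMDA antagonists and reproduction by NMDA would identify the receptor, and loss of clustering in calcium-free saline would implicate calcium entry. If clustering survives MK-801, we would turn to AMPA/kainate and group I metabotropic receptors.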